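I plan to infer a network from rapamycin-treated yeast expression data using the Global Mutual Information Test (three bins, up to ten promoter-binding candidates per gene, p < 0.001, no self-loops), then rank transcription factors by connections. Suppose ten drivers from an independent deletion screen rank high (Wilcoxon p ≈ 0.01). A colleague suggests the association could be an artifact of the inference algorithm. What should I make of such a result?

If this conclusion turned out wrong despite a sound Wilcoxon test, where would the error have entered? Three bins, the candidate cap and the significance threshold all affect connection counts, so another algorithm would certainly reorder some factors. But the algorithm never sees the deletion results. Arbitrary inference errors would tend to weaken an association with independent labels. To create one, they would have to favour drivers systematically.

The most credible route I can see is through the inputs. Factors with many candidate promoters have more opportunities to gain edges, and those whose expression changes strongly are more likely to pass the mutual information test. Yet binding many genes and varying with them during the rapamycin response is largely what this ranking is meant to capture. It would mislead if drivers had received preferential binding coverage, enough to lift most of the ten, but nothing described points to that. Comparing against promoter counts alone would show how much the expression step adds.

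I would take the result as reasonable evidence that factors with more connections in this network are more likely to be drivers, making the ranking useful for prioritization. Dependence on an algorithm does not itself make the association an artifact. Provided the settings were fixed before looking at the driver ranks, p ≈ 0.01 means what it normally does. I would report it for this method, without claiming that individual edges are correct or that connectivity causes importance. A second algorithm would test how widely the finding holds.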